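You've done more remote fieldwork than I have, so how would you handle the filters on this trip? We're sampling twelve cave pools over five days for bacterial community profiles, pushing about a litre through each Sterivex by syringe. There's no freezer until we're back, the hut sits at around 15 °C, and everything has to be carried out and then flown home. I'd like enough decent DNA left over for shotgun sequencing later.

I haven't done fieldwork myself, but I would preserve each filter at the pool with DNA/RNA Shield, which should comfortably hold DNA at 15 °C for the trip and flight.

Push air through to expel the water, cap the outlet, add about 2 ml by syringe, then cap the inlet and shake. Seal with Parafilm and bag each separately. Keep them dark, and freeze them at home. Carry the safety data sheet and check airline and sample import rules beforehand.

Homemade sucrose lysis buffer is a cheaper alternative, though I would trust it less unfrozen. RNAlater also works, but its salt complicates extraction, and ethanol is restricted on flights.

Your bigger risk is yield, because a litre of clear cave water may give only a few nanograms. Filter 3 to 5 litres where the pool allows, or until flow slows, recording the volume and avoiding sediment. Take two filters per pool, reserving one for shotgun sequencing with a low-input library kit. A caulking gun that fits your syringe will save your hands.

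Filter a sterile water blank each day, and pack spare caps. At extraction, process the preservative as well as the membrane, because Shield lyses cells and much of the DNA will be in the liquid. Rehearse the whole procedure on local spring water before you leave.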